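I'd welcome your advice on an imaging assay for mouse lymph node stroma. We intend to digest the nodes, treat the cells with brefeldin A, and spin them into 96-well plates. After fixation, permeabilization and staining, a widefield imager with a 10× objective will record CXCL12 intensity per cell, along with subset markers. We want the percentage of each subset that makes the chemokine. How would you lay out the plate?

Lay it out in paired wells. Whole-cell intensity at that magnification merges CXCL12 on a cell with CXCL12 in it. By flow cytometry, CD34-low αSMA-low fibroblasts from B16-F10 melanoma digests stain brightly after permeabilization even though most of their signal is external. How far that extends to lymph nodes remains open, and the pairs are your check.

For the first well of each pair, stain the cells cold and intact, wash them, and only then fix. For the second, stain cells from the same digest after permeabilization. Keep the antibody and exposure identical, and include background wells for both treatments. Isotype wells alone would miss the problem, since surface CXCL12 is real antigen.

Compare the paired intensities for each subset. If intact staining is negligible across the board, calculate your percentages as planned. Where it explains most of a subset's intensity, report the percentage with surface-associated CXCL12. Then sort that subset for qPCR alongside a known producer, and count it among the candidate makers only if its transcript supports that.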